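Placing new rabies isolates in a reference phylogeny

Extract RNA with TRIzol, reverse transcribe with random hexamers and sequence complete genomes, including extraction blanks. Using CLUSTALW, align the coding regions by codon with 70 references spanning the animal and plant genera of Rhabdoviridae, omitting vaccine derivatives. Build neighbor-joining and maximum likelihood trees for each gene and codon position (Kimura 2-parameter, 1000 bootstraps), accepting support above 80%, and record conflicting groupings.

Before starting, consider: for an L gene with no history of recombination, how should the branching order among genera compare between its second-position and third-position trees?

Expect the trees to disagree, with third positions giving an unstable, mostly poorly supported order among genera.

Both sets of sites share one history, but have both retained it? Most third-position changes are synonymous, and across animal and plant rhabdoviruses these sites will have changed repeatedly, approaching random similarity. Kimura correction cannot recover that lost signal, and shared base composition may even give false groupings high bootstrap support. Second-position changes alter the amino acid and accumulate much more slowly.

Infer relationships among genera from conserved L protein regions or second positions, and reserve third positions for placing isolates among close rabies relatives. Deep conflicts should not be read as recombination.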